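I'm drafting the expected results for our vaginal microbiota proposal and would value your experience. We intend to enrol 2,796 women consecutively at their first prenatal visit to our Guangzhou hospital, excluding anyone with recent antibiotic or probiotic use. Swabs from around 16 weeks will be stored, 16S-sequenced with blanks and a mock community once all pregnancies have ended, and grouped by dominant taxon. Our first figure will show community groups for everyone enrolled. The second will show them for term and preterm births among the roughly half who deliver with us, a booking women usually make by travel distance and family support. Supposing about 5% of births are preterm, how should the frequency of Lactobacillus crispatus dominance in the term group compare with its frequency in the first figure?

Two selections separate the term group from the full cohort: delivering at the hospital and delivering at term.

Losing half the women would matter if the place of delivery were related to vaginal community type. Travel distance and family support could track income or migration, which may have some association with the microbiota, but the link is indirect and probably weak. With half retained, those who stay and those who leave would have to differ by ten percentage points in L. crispatus dominance to shift the frequency by five. Mainly logistical booking decisions are unlikely to produce that gap. Sequencing after all pregnancies have ended also means that the results cannot influence booking or care.

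Removing preterm births could enrich for L. crispatus if it is protective, but the arithmetic limits the effect. As an illustration, if 40% of women delivering at the hospital had L. crispatus dominance and only 20% of the preterm group did, the term frequency would be 39 divided by 0.95, or about 41%. Even a strong association therefore moves the figure by only about one point, comparable to the chance variation from retaining half the cohort.

The proposal should predict nearly the same frequency of L. crispatus dominance in the term group, about 1,330 women, as in the first figure, probably within about two percentage points. Any substantial departure would appear among the roughly 70 preterm births, so the similarity of the term group to the whole cohort would not count against a protective association.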